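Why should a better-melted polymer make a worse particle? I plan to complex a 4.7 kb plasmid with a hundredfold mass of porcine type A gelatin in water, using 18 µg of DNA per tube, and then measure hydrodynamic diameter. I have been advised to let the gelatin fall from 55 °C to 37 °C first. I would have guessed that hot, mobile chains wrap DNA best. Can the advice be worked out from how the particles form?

It can be worked out in part. The effect is firm: this mixture gives particles more than twice as wide, and much more varied, when combined at 55 °C than at 37 °C or room temperature. Its mechanism is unsettled.

Start with assembly. Positively charged gelatin binds negatively charged DNA, and the diameter you measure reflects both how tightly each complex packs and how many complexes stick together.

Temperature could act on either quantity. Gelatin has lost its helices by about 40 °C, and fully melted chains may pack more loosely with DNA. Alternatively, surplus gelatin may link neighboring complexes while a hot mixture cools, in which case leaner ratios might be less sensitive.

Both routes require DNA to be present with hot gelatin during assembly. Dissolving the powder, however, needs no DNA. You can therefore separate the two operations, and at 100:1 this works whichever account is correct.

For each tube, dissolve 1.8 mg of gelatin in 600 µL of water at 55 °C and cool it to 37 °C. Add your 18 µg of plasmid in 600 µL of 37 °C water, and vortex flat out for one minute.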